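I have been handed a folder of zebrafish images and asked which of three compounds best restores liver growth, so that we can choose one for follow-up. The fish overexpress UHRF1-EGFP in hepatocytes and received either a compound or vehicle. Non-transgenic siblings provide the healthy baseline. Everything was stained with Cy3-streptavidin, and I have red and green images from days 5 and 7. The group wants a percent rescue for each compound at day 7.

These red images arise because streptavidin binds biotin inside hepatocytes, so they reflect the cells' condition as well as their extent. With excess UHRF1, the staining disappears by day 7 although the organ persists. If I used red everywhere, my vehicle baseline would be falsely tiny, and a compound that merely restored staining could win.

I therefore need green outlines for every transgenic arm. The siblings have only red, so I must first establish that the labels are interchangeable. I will trace day 5 transgenic left lobes separately in each color, take ln(green area / red area) per fish, and exponentiate the mean and its confidence limits. I want any departure from one to be small beside a worthwhile rescue, with no drift across liver sizes.

If that holds, percent rescue from mean projected areas is 100 × (treated − vehicle) / (sibling − vehicle). If it fails, I need sections or an independent reporter in both genotypes. Day 5 cannot prove agreement on day 7, so I will inspect some older livers anatomically. Recovered staining gets its own column.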